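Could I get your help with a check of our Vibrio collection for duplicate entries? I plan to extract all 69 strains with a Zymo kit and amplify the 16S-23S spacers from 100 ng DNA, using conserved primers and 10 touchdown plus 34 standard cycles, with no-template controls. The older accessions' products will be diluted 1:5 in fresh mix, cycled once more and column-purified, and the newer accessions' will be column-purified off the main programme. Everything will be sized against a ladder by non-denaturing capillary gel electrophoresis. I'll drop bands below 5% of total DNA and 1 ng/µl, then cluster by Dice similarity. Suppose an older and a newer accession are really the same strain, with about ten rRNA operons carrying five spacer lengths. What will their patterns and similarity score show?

I picture myself as one spacer strand late in this PCR. Starting from 100 ng, roughly twenty million genomes, the reaction plateaus long before cycle 44. Each time I melt and cool, I am increasingly likely to meet another product strand before a primer is extended on me. All five spacer lengths share conserved ends, so I often pair with the wrong length, forming a heteroduplex with an unpaired loop.

If I belong to a newer accession, I stay that way. The column retains me, and the non-denaturing gel preserves my loop, so I migrate slowly and am reported as an extra, usually longer, fragment. Five lengths allow ten mismatched pairings, each with two strand combinations. These can make up a substantial share of the product, so several will probably clear both cutoffs, while some weak true bands may drop below 5%.

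If I belong to an older accession, I am diluted into fresh primers and polymerase and melted again. Now I will probably be copied, gaining a perfectly matched partner, and I run at my true length. Most heteroduplexes disappear.

Could ordinary extraction or run variation matter as much? With the same kit, abundant template and each length representing roughly a tenth or more of the operons, I would expect it to shift intensities and occasionally a borderline band. That is small beside the systematic difference in the final cycle.

I therefore expect the older accession to show about five true bands and the newer one to show most or all of those plus artefacts. With three to six extras, Dice similarity would be roughly 0.77 to 0.63 instead of 1, so you would miss the duplicate, and strains could cluster partly by accession age. I would give every sample the same dilution and extra cycle before purification, checking one DNA processed both ways to confirm the effect.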